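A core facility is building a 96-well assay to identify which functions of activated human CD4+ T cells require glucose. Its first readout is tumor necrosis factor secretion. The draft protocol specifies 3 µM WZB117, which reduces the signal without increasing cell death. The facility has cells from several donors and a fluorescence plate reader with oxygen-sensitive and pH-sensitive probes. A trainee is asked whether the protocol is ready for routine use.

Question 1. Does reduced secretion from living cells establish a need for glucose?

Answer. It does not. WZB117 can restrain respiration in these cells at just 1 µM, roughly a hundredth of the concentration needed to abolish glycolysis. At 3 µM, an off-target loss of respiration could be contributing, and a death stain would miss it.

Question 2. How should the trainee evaluate the dose with this reader?

Answer. He should follow both pathways over the same concentration series. He prepares matched oxygen and pH wells in lightly buffered, glucose-free medium containing glutamine, and converts the probe signals to rates. Where sealing prevents later additions, he uses parallel wells for each stage.

After taking baselines, he adds vehicle or 1, 5, 12.5, 25, 50 or 100 µM inhibitor, plus the proposed 3 µM, and reads for about 25 minutes. Slower oxygen use at this point is independent of glucose import, because none has been supplied. He then adds glucose to 1 g/L and finally 2-deoxyglucose to 4.5 g/L, which should stop the glycolytic acidification. Controls must be time-matched because glucose also dampens respiration.

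For each dose, he divides the glucose-induced rise in acidification rate by the vehicle rise and subtracts the result from one. This gives glycolytic inhibition. For retained respiration, he divides the last oxygen consumption rate before glucose by its baseline, then by the corresponding vehicle ratio.

Question 3. What should determine the final protocol?

Answer. A usable concentration must block most glycolysis while keeping respiration and viability within the vehicle spread across donors, including in the secretion assay's medium and incubation time. Quite possibly none will. The facility should then regard WZB117 as affecting both pathways and use galactose replacement or glucose removal and restoration. A respiratory inhibitor adjusted to give the same oxygen decrease will show whether that alone can reduce secretion. Local testing matters because the evidence comes from brief, serum-free assays, is inconsistent between groups, and does not establish an effect on cytokines.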